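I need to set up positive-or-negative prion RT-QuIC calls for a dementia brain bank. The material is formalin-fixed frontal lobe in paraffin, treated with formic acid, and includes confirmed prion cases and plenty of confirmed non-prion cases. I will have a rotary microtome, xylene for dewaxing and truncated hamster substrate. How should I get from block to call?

Archived tissue can have a thousandfold less seeding activity than frozen, so this is a weak specimen that invites generous loading. Yet more input helps only if positives gain on negatives, and a test that amplifies traces will also amplify whatever the previous specimen left behind.

Dewaxed brain does amplify at 10⁻² and 10⁻³, probably because solvents strip out inhibitors. The danger is that my non-prion dementias could react as well and be misclassified. Some laboratories find this and others don't, without a known explanation, so I must find out about mine.

Each block gets a fresh blade for trimming and a second for sampling. I'll titrate positives, weak ones included, from 10⁻² to 10⁻⁸ against dozens of negatives with the same formic acid treatment. Reactive negatives get cleanly recut, because carry-over can persist through repeats that clear random signals. Only then will I fix the one dilution giving the clearest separation, trying 10⁻⁴ tissue first. That means diluting 10% homogenate 1:1,000 in PBS with 0.1% SDS and N-2, and adding 2 µL to 98 µL in four wells. I'll check the dilution and threshold on independent known blocks before reporting.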